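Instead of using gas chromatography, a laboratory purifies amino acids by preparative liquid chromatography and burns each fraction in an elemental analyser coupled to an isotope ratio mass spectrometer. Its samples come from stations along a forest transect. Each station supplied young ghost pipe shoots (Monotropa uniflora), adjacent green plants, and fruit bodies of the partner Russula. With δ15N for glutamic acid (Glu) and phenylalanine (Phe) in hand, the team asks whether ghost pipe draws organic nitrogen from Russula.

The right calculation follows from what each organism does to the two amino acids. These changes precede extraction, so they apply on any instrument, provided purification preserves the isotope ratios.

Begin with the green plants. Their Glu lies about 8.4‰ below their Phe, giving a value of 1 in the trophic position formula, TP = (Glu − Phe + 8.4)/7.6 + 1.

The fungus behaves like a consumer. It raises Glu, leaves Phe almost alone, and reaches a TP of about 2–3.

A plant feeding on that fungus does the opposite. Glu barely shifts, whereas Phe climbs by something like 10–20‰, possibly because deamination for phenylpropanoid synthesis leaves heavier Phe behind. Calling these shifts ΔGlu and ΔPhe gives:

TP(plant) = TP(fungus) + (ΔGlu − ΔPhe)/7.6.

A Phe rise of 15‰ thus erases about two trophic levels, returning the plant to 1 or below. Since subtraction destroys the signal, the amino acids must be assessed individually:

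1. Use several autotrophs within about 2 × 2 m at each station, because baselines vary along a transect. Keep target shoots fungus-free and at one stage.
2. Compute ε = ghost pipe δ15N − station autotroph mean, once for Glu and once for Phe.
3. Verify that Russula has the expected TP, then compute Δ = ghost pipe δ15N − Russula δ15N for each.
4. Infer support for uptake when both ε values are positive well beyond the reference spread and ΔPhe exceeds ΔGlu. There is no need for εPhe to exceed εGlu, because Glu was already raised in the fungus.
5. Cross-check against bulk δ13C, δ15N and nitrogen concentration.

Near-zero ε values offer no support, although inorganic uptake can mask a contribution. The mechanism is untested and the fungal offsets are poorly replicated, so see whether they recur among stations. Even a consistent pattern does not prove transfer or measure dependence.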